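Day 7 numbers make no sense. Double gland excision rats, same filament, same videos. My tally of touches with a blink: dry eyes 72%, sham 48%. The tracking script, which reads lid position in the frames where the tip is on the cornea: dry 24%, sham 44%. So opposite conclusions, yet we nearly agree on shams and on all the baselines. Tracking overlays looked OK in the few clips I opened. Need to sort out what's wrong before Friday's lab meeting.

My best bet is that both counts are right, but yours includes blinks just after the filament lifts. A week after double excision, eyes can blink less during pressure, possibly from epithelial nerve loss, yet often blink on release. Pooling the two makes a reduced response look like hypersensitivity. Normal eyes rarely blink on release, so shams and baselines would agree.

Next most likely is a tracking miss. A fast blink may hide or displace the tip. If dry eyes start half closed, a real blink may never reach a threshold based on lid travel, or tracking confidence may drop and those trials get scored as no blink. The third possibility is your tally, which could include anticipatory closures or sustained squints, especially if you knew the groups.

To separate these, pull about twenty dry-eye touches that you scored as blinks and the script didn't, plus a few agreed ones. Plot lid opening from half a second before contact to half a second after release, mark the frames the script used, and step through the video alongside.

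If closure begins just after release, score it separately, since a fixed window from contact can mix the two responses. If it begins during contact, count a pressure blink, even if it dislodges the tip. If it is too shallow, define a blink relative to the opening just before that touch, say a 50% reduction. If coordinates vanish, treat them as missing and retrain on squinting and closed eyes. If the lid closes before contact, the touch is invalid for both methods, so report those separately. Check that both percentages use the same denominator, too.

Then freeze the rule, rerun every group and baseline, and compare it with a colleague's blind scores on a fresh subset. Report pressure blinks as your sensitivity measure, alongside release-only and combined percentages. The cause of release blinks is unknown, so don't call them pain, and check them against equally long unstimulated windows, since dry eyes blink more anyway.

If that isn't done by Friday, show blinded manual counts, split the same way, as provisional, with one disputed clip and its trace. Bring resting eye opening by group as well, since squinting would be a useful result in itself.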